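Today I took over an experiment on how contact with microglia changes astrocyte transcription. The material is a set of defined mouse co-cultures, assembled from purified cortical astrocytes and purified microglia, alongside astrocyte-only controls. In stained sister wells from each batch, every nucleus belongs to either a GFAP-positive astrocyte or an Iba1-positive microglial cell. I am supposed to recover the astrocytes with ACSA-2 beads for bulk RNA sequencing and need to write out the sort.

My first question is what else in these wells could bind the beads. With freshly dissociated juvenile forebrain, I would worry about O4-positive oligodendroglia, which can come through in large numbers, probably because some carry the ACSA-2 antigen. There I would take them out with anti-O4 beads before labelling astrocytes.

These cultures were built from two purified cell types, though, and the staining accounts for all the cells. There is no oligodendroglial population to remove, and anti-O4 beads would do nothing about microglia. Ordinary positive selection is the right choice.

I will detach the cells gently, block Fc receptors for 10 minutes and label up to ten million cells with 10 µL ACSA-2 beads in 100 µL for 15 minutes at 2–8°C. After washing, I will select over two successive MS columns, eluting each off the magnet. The astrocyte-only controls will go through identical handling. I will check a little of each eluate for viability, ACSA-2 and CD11b, since microglia are the plausible carry-over here, and lyse the rest.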